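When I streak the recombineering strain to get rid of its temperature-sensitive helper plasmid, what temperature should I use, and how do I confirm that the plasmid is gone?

Streak on LB without the helper's antibiotic and grow overnight at 42 °C, then confirm loss by showing that single colonies have become sensitive to that antibiotic at 30 °C. This suits the usual temperature-sensitive pSC101 helpers, such as pKD46, pCP20 and pSIM5 or pSIM6. For pKD46, 37 °C is often enough, and it's the better choice if your mutant is sickly or heat sensitive. For pCP20, use 42 to 43 °C, which also induces the FLP recombinase.

To check the colonies:

- Pick 8 to 16 well-isolated ones and patch each onto the helper's antibiotic first, then onto plain LB. Patching the plain plate last shows that a blank patch wasn't just a failed transfer.
- Use ampicillin or carbenicillin at 100 µg/mL for pKD46, pCP20 and pSIM6, or chloramphenicol at about 15 to 25 µg/mL for pSIM5.
- Incubate at 30 °C for a full 24 hours. At higher temperatures, cells that still carry the plasmid can grow poorly and look cured.
- Include the uncured strain and a plasmid-free strain as controls, and keep your patches light, since heavy smears can look like growth.

Cured clones grow on plain LB and fail on the helper's antibiotic. Usually most will pass after one round. If none do, grow a 1:1000 dilution in antibiotic-free LB at 42 °C for 6 to 8 hours, streak for single colonies and test again. Prewarm the plates and avoid tall stacks, which heat slowly. Should resistance still persist, check that your edit doesn't carry the same marker and that the template plasmid used to make your cassette hasn't carried over. Colony PCR for the helper's replication gene, with the uncured strain as a positive control, will tell you whether the helper is responsible.

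Restreak two or three cured clones and recheck the edit by PCR across its junctions before freezing them. If you plan another edit, save an uncured stock too, so you won't have to transform the helper again.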